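When two users depend on one limited supply, the stronger can hide the other entirely. In frog oocytes, the potassium channel subunit mouse β3a works well alone, but barely registers when it is co-expressed with human β2 at equal RNA doses. The bias is unexplained, and studying the pair requires first adjusting the amounts until both are visible.

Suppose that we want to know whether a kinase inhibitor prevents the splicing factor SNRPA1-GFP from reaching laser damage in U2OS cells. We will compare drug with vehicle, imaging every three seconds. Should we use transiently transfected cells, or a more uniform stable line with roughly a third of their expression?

This design also measures the lesser of two claimants, whose signal may vanish before any treatment is applied. SNRPA1 matches the places on the channel, splicing matches β2, and damage matches β3a. Stable cells given vehicle will be nearly flat, so even complete inhibition could be scored as no effect.

Choose the transient cells. Whereas the oocyte remedy boosts the weaker claimant, this one enlarges the supply, because recruitment is probably restricted to molecules not busy splicing. Select nuclei at two to four times the stable level, match brightness between groups, and image immediately. Confirm a stripe with vehicle before judging the drug, and confine the conclusion to overexpressed protein.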